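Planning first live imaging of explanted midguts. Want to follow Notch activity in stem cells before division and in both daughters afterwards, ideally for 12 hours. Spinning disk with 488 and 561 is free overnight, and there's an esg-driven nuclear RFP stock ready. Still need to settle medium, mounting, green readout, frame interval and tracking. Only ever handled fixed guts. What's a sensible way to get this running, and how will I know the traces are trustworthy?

Settle the reporter first. Use an E(spl)mβ-based GFP, because mβ reports weak Notch activity in stem cells and strong activity in enteroblasts, whereas the usual Su(H)GBE (NRE) reporter leaves stem cells at background. That pattern applies to lacZ in fixed guts, and live GFP may be too dim, so check that stem cell signal exceeds reporter-free background and disappears with adult-restricted Notch RNAi. If it's undetectable, measure the baseline in fixed mβ-lacZ guts co-stained for Delta. Prefer nuclear GFP, destabilised if bright enough, since stable GFP hides decreases and is inherited by both daughters.

Get guts surviving and dividing for 12 hours before measuring Notch. I'd follow Marchetti, Zhang and Edgar's explant protocol, which uses supplemented Schneider's medium. Dissect young, mated females without stretching or puncturing the gut, embed in about 0.5 to 1% low-melting agarose in a glass-bottomed dish, cover with medium and keep humidified at 25°C. Isradipine reduces contractions.

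Start with stacks every 10 minutes, 1 to 1.5 µm steps, 100 to 200 ms exposures and the lowest power that detects stem cell GFP, shortening to 5 minutes if you lose daughters. Divisions are rare in healthy guts, so image several. Feeding bleomycin gives more, but changes the biology.

Correct drift, track red nuclei in TrackMate with splitting enabled, and check every division manually. Plot background-subtracted green and red separately before taking ratios, because esg expression varies. Both colours also mark enteroblasts, so identify stem cells by tracing back from divisions.

Trust the traces if they are independent of depth and spillover from bright neighbours, if a gamma-secretase inhibitor such as DAPT prevents new rises, and if cell survival and final reporter levels match unilluminated explants. Expect GFP to lag signalling, so some daughters won't diverge within the movie. If explants keep deteriorating, use shorter movies or image through an abdominal window in living flies.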